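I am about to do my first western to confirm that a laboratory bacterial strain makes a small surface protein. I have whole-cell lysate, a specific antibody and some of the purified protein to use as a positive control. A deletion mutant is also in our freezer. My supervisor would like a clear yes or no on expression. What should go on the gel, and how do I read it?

Make your main positive control by stirring the purified protein into deletion-mutant lysate, and put it on your very first gel. Other material in a lysate can retard a small protein, so a perfectly good product may fail to line up with the pure control.

1. Grow both strains alike and use the same number of cells per lane.
2. Add enough purified protein to some mutant lysate to resemble the expected test signal, then add sample buffer.
3. Load pure protein, the mixture, test lysate and mutant lysate in that order.
4. Answer yes if the test band matches the mixture and the mutant alone lacks it, even if both bands are slightly above the pure protein.
5. For a borderline result, put purified protein into the test lysate. A merged band supports identity, while a stubborn doublet suggests different forms.

The effect is known for the fimbrial subunit CfaB, but its generality is uncertain. Comparing your first two lanes over several runs will show whether it applies and how much variation to allow. Also check that your standard is mature and untagged, since mixing cannot cancel a tag's mass. A yes establishes production only, so surface location needs its own test.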